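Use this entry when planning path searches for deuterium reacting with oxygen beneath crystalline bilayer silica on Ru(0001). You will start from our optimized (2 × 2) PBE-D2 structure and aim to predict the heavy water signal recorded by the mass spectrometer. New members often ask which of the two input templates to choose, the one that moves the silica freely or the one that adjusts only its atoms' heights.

1. Use both for the key steps. Holding the film's x and y at their optimized unreacted values raises the water-forming barrier by roughly 0.7 eV, which neither template reveals alone.
2. Include deuterium entry and water escape through each layer, because pinning speeds both.
3. Solve the kinetics separately for each template, because even a large barrier change may leave the signal unaltered.
4. If the predicted signals nearly match, continue with one template and record the barrier spread. If the difference affects your conclusion, finish the pathway with both and report both.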